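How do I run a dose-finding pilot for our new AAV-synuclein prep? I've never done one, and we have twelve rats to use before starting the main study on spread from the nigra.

I'd run three doses with three rats each, and give the last three a matched control vector, such as GFP, at the top dose. For spread, you want the highest dose that transduces the nigra well without much cell death or leak. Dying terminals may release vector that transduces striatal cells and mimics spread, which GFP alone won't reveal if its axons stay healthy.

- Try 1 × 10^12, 3 × 10^12 and 1 × 10^13 vg/ml, shifting lower for a potent capsid or promoter. Dilute on the day in the vector's buffer, using low-binding tubes.
- Inject 2 µl unilaterally at 0.2 µl/min and wait five to ten minutes before withdrawing. Typical adult coordinates are 5.3 mm behind bregma, 2.0 mm lateral and 7.2 mm below dura. Check them with dye in a cadaver first.
- Match the main study's strain, sex and age, and mix doses across surgery days.
- Perfuse at eight weeks, or at the main endpoint if you can wait. Four weeks shows expression but can miss toxicity.
- Cut 40 µm sections in six series and stain for human synuclein, TH and Iba1. Add Nissl, since TH can fall in surviving cells.

Aim for roughly 70% or more of nigral TH neurons transduced, under 20% loss against the uninjected side, preserved striatal TH terminals and little expression in neighbouring nuclei. If two doses pass, take the lower. Striatal fibre staining is expected from axonal transport and isn't itself spread. If striatal cell bodies stain, check them for vector RNA by in situ hybridisation. Reserve enough single-use aliquots of this lot for the main study.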